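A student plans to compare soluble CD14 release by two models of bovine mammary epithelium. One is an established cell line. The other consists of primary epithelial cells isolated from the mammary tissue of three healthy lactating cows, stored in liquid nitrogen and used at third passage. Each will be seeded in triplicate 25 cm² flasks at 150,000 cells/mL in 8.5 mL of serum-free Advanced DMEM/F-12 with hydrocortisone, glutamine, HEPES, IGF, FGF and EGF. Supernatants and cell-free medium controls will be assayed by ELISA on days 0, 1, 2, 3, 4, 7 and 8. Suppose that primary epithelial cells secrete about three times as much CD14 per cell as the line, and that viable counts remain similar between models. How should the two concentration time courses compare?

The medium is one possible source of unintended signal. Although used without serum, Advanced DMEM/F-12 contains bovine albumin, which could bring traces of bovine CD14 or affect the ELISA. Background would have to rival cellular output to compress the difference appreciably, and the cell-free controls allow it to be subtracted. The albumin also usefully limits adsorption of CD14 to plastic.

Trypsin used before seeding could strip surface CD14 and briefly delay shedding, but this should mainly affect the first day in both models. Hydrocortisone and growth factors may alter expression, yet both cultures receive them, and the assumed threefold secretion difference already describes the resulting output.

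Repeated sampling reduces the volume, so later secretion raises the concentration faster. Seven samples of roughly 0.2 mL would remove about a sixth of the medium, but equal withdrawals affect both curves alike and preserve their ratio.

Both time courses should start near the medium background and rise as CD14 accumulates. With similar viable counts and equal volumes, the primary cultures should rise about three times as steeply and show roughly three times the background-corrected concentration once both are quantifiable, with the largest absolute gap around days 7 and 8.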